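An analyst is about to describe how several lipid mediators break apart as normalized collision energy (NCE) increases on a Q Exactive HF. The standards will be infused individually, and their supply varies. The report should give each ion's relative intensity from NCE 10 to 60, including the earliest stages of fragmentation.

Most people would first bunch settings near 10, so why not do that?

On this instrument, lipid mediator spectra often remain essentially alike until about NCE 18.

What should be measured instead?

Sweep 10 to 60 in unit steps when supply permits. Otherwise, compare each analyte at 10, 14, 18, 20 and 24 before dropping anything. Keep low settings that differ beyond scatter, and look higher if none differ.

What belongs in the report?

Give observed intensities throughout any unchanging range, and quote fitted predictions only past its upper edge.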